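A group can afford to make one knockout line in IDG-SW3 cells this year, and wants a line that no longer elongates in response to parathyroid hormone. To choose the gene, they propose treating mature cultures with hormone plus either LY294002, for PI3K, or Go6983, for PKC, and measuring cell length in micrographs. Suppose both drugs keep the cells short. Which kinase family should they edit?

**1. Would those images justify ordering guide RNAs?**

No. In this system, wortmannin and the PKC-zeta pseudosubstrate both leave elongation intact, although they too are aimed at PI3K and PKC. Had the group bought those instead, it might have dismissed both families. The year could go into deleting a gene that the response never needed.

**2. What evidence should guide the investment?**

Each candidate needs two chemically unrelated inhibitors, both shown to work for the whole assay. Compare LY294002, titrated up to 25 µM, with replenished wortmannin up to 1 µM, and measure phospho-Akt early and late. Match Go6983 with an unrelated drug covering the same isoforms, and follow a PKC substrate's phosphorylation in the same way. The pseudosubstrate is too narrow for that role. Check the drugs' off-target lists for overlap before starting.

**3. Which outcome earns a knockout?**

If kinase activity lingers or recovers, the group should adjust the doses before choosing. If suppression holds but only one partner blocks elongation, they should suspect an off-target and set that family aside. They should commit the knockout to a family only when both partners suppress it and keep the cells short.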